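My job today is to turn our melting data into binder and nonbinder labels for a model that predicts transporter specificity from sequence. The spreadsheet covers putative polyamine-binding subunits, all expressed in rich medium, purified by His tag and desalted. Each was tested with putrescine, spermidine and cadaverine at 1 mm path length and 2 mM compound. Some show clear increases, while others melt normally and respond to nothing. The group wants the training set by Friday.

The rows with no response worry me most. The host and medium supply polyamines, and a tight binder could carry them straight through desalting. If I call those proteins nonbinders, I may teach the model that some of the best binders do not bind.

Using 2 mM compound does not protect me, whatever an equilibrium calculation suggests. A protein can look inert at that concentration and gain some 10 °C with the same compound after stripping.

For Friday, I will mark those rows unresolved and leave them out of training. I will ask for four successive dialyses with strong agitation, followed by the same three polyamines against 30 µM protein, and then the rest of that class. Anything still silent gets unfolded in 6 M guanidine hydrochloride, refolded through two dialyses, filtered, checked for a cooperative melt and retested. Shifts of about 2 °C or more go to calorimetry before receiving a positive label.

I do not know how many labels will change, since the evidence for this effect is thin. Paired melts before and after treatment will tell me.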